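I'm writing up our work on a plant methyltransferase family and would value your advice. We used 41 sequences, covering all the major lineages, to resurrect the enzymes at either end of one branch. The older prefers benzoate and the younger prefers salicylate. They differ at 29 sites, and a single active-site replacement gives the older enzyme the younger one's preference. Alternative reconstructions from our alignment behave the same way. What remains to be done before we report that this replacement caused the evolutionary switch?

Ancestral sequences like yours are inferred from whichever living species enter the alignment. If the few chosen descendants each gained a useful residue independently, the model may explain them with one gain in their common ancestor. That residue will pass your assay even though it never arose on that branch. Your alternative reconstructions share the same sampling, so they cannot exclude this.

The first three steps matter most.

1. Collect every usable homolog from genomes and transcriptomes. Go beyond representatives of major lineages by sampling within each, particularly its early-branching members, and add close outgroups.
2. Infer the tree and both ancestors afresh, and make a new list of differences. Testing all 29 current differences is no substitute, since that list may be wrong.
3. Trace each candidate across the tree, read its posterior probabilities at both nodes, and count its origins. Absence from early branches with presence in separate nested clades suggests convergence. Repeat on progressively larger subsamples to see whether placement stabilizes. The evidence for this problem comes from one family, so there is no established safe number of sequences.
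4. Inspect the codons. Where a replacement requires two or three nucleotide changes, look for lineages with intermediate residues. That distance calls for caution but does not rule the replacement out.
5. Introduce the revised candidates into the revised older enzyme and assay both substrates. If there are too many, begin with those within about 10 Å of the substrate that most descendants retain. Test combinations, and repeat the strongest candidate in another reconstruction.
6. Name a likely historical cause only if both timing and effect hold. Recovering the same substrate preferences does not by itself confirm the timing.

For now, write: "This replacement is sufficient to shift preference in the reconstructed background, and its timing depends on current sampling."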